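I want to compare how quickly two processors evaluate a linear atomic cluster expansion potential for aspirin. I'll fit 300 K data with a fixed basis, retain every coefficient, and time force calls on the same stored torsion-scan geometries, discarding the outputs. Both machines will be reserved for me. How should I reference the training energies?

Competing jobs are the usual worry in timing, but your reservations remove it. That leaves a baseline fixed before fitting, whose error can spread into the fitted terms. Surgical fluorescence imaging suffers this when a background forbidden to rise diverts stray light into the tumour marker estimate. In your kind of potential, mean-centring can replace unsampled barriers with drops, probably because no binding well is required, so predictive work needs isolated-atom references.

Your scan energies may well be wrong, but that matters only if something uses them. With the basis and geometries fixed, different coefficients require the same arithmetic, and you discard the answers. Subtract the mean as usual, fit once, and time that model on both machines.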